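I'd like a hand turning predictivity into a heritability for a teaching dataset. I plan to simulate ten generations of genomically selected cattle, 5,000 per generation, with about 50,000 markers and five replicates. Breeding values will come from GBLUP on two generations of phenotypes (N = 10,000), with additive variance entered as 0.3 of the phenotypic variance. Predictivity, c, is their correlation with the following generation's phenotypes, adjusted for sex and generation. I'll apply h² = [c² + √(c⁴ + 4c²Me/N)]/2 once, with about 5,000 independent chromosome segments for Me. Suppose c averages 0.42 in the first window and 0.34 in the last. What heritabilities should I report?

You enter 0.3 to obtain the breeding values and then estimate that same quantity, which could look circular. However, the input only controls shrinkage. If the truth were 0.4, you would be using a residual-to-genetic variance ratio of 2.3 instead of 1.5. That mostly changes the spread of the predictions, which a correlation ignores, and barely alters their ranking. Any effect on heritability should be well below 0.01, so one pass is enough.

With Me/N = 0.5, the first window gives (0.1764 + 0.6196)/2 = 0.398, and the last gives (0.1156 + 0.4945)/2 = 0.305. Report about 0.40 and 0.31, with standard errors from your five replicates.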